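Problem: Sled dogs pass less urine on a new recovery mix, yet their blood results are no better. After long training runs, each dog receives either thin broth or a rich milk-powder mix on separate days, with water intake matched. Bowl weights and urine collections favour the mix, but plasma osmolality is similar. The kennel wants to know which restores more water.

Subtracting urine from intake is customary, but it credits faecal water to the dog. Poorly absorbed milk sugar holds water in the bowel, potentially cancelling or reversing the urine saving. Whether that happens in your dogs needs checking directly.

Collect each dog's faeces after both drinks over equal periods, lasting at least four hours. Weigh them promptly and dry them to constant mass, taking the mass lost as water. Subtract this, urine and estimated evaporation, including panting, from water consumed. Compare the resulting balances within each dog.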